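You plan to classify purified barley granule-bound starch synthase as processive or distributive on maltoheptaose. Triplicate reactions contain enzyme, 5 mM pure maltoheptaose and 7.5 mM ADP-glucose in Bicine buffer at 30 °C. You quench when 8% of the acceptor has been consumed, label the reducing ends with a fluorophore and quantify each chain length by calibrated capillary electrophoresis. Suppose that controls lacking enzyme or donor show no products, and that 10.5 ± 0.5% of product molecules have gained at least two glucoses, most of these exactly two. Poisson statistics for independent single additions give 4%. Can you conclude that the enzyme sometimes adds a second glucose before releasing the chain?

Your excess over 4% is far larger than the replicate scatter. Pure acceptor and blank controls argue against pre-existing longer chains, and calibrated detection with one label per molecule makes a length bias unlikely. Donor depletion is also minor, since you have used only about 0.45 mM of the 7.5 mM supplied. I would accept the excess as real.

What it means depends on the Poisson model, which assumes that a released maltooctaose is exactly as good an acceptor as maltoheptaose. Low conversion does limit re-encounters: averaged over the reaction, maltooctaose is only about 4% as abundant as maltoheptaose, which is where your expected figure comes from. But competing acceptors are used in proportion to concentration multiplied by their specificity constants. If kcat/Km for maltooctaose were about 2.7 times higher, a completely distributive enzyme would give your 10.5%, with most of those molecules having gained exactly two glucoses. Working at 5 mM does not remove this preference, even if the enzyme is saturated.

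That would be a sizable step for one extra residue, but it amounts to only about 0.6 kcal/mol, well within what another sugar contact can supply. I don't know that barley's enzyme has such a preference, but nothing you measured excludes it, and its natural acceptors are long glucans. Alternatively, a roughly 7% chance of adding again before release explains the same endpoint.

The two explanations separate as conversion falls, because rebinding vanishes when product is scarce while continuation on a bound chain persists. At 2% conversion, the distributive model predicts about 2.7% multiply extended products and the processive model about 7.5%, a difference your precision should resolve.

You cannot yet draw the conclusion, because there is a real risk of mistaking acceptor preference for processivity. Add earlier quenches, at about 1%, 2% and 4% conversion, and claim occasional processive addition only if the multiply extended fraction extrapolates to clearly above zero.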